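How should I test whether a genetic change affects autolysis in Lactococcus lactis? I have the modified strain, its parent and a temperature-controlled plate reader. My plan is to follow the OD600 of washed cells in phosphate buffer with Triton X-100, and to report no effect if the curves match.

Include plain phosphate buffer at 37 °C as a main comparison. In some lactococcal pairs, it reveals a difference that both Triton and incubation at 30 °C conceal, which is reason to check yours.

Split at least three independent cultures per strain among four conditions: with and without 0.05% Triton, each at 30 and 37 °C. Calculate percentage lysis as 100 × (1 − current OD/initial OD) after blank subtraction. Compare strains within each condition against the variation between cultures, and call them alike only after seeing the detergent-free 37 °C curves.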